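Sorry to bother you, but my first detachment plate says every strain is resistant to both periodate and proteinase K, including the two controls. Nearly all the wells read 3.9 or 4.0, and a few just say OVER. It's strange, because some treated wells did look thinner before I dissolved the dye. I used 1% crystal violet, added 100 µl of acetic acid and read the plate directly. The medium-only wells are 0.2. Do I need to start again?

You probably don't need to start again. Readings of 3.9, 4.0 and OVER mean the reader is saturated, so it can't distinguish treated from untreated wells. The thinning you saw suggests the treatments worked.

If you still have the plate:

1. Mix each well by pipetting. If the wells have dried, first redissolve the dye in 100 µl of the same acetic acid.
2. Transfer 10 µl into 90 µl of that acetic acid in a clean plate, including the controls and blanks.
3. Read at your usual wavelength, aiming for untreated wells below about 1.5 to 2. Dilute further if needed.
4. Subtract the diluted blank, then calculate percentage removal as 100 × (1 − treated/untreated) for each strain.

Look at the controls first. If they lose biofilm as expected, the plate is usable. If they still look resistant with readings in range, repeat with fresh periodate and proteinase K.

For your next plate, or if this one has been discarded, stain with 0.1% crystal violet for 15 minutes, rinse gently until the water runs clear, and dissolve in 200 µl of 33% acetic acid. That should also lower your slightly high blank. Strong biofilms may still need diluting, so keep each plate until you've checked the numbers.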